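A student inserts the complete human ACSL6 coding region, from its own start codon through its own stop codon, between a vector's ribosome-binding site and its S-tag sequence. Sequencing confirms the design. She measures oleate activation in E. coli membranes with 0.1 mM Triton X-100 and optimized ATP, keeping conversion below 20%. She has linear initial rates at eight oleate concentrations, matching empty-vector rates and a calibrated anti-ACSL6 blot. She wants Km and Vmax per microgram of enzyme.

**1. When can a vector's tag make ACSL6 kinetics misleading?**

The concern arises when translation continues into the tag and adds residues to the C-terminus. Such a protein can remain measurably active while working about tenfold more slowly than an N-terminally tagged one. Results differ between labs, so anyone using that kind of fusion should check it against an untagged construct.

**2. Does that concern apply to her protein?**

It does not. Her insert retains its stop codon, so translation ends before the S-tag. It also begins at the native start, and sequencing has confirmed the arrangement. She is already making full-length, untagged ACSL6, so there is no tag to move and no loss to correct.

**3. How should she obtain the constants?**

She should analyze her existing data in the usual way. At each oleate concentration, she subtracts the empty-vector rate and divides by the micrograms of ACSL6, counting both monomer and dimer on the blot. She then fits v = Vmax[S] / (Km + [S]) and reports the constants with her assay conditions.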